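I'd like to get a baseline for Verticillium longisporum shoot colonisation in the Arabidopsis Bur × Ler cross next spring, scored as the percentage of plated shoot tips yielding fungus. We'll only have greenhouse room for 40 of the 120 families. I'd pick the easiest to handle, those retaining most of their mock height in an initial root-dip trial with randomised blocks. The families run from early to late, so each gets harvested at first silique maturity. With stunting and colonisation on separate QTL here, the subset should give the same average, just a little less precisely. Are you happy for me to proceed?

The forty families would be chosen for retaining height under infection, so their average stands in for all 120 only if that trait is unrelated to colonisation. Randomised blocks should keep bench position from driving the ranking, and measuring against mock plants allows for families simply being short, which matters with erecta segregating from Ler. Neither makes the chosen families representative.

Separate QTL sound reassuring, but they describe the effects large enough to map. Two traits can have different detected loci and still be correlated across families through linkage, small shared effects or a common dependence on development. That last route concerns me, because these families run from early to late. An early family may complete much of its stem elongation before the fungus has had time to stunt it, and so retain most of its height. Yet the switch to flowering and maturation also tends to favour the spread of Verticillium into the shoot. Picking the least stunted could therefore enrich for fast developers that are readily colonised while looking fairly healthy.

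Does harvesting at first silique maturity remove that? It avoids comparing mature plants with immature ones, which is sensible. But families still reach that stage after different periods of infection and with different developmental histories, and a common harvest stage cannot put back late families that were never selected. My guess is that the subset would overestimate colonisation, although longer exposure in late families could pull the other way. I cannot be sure of the direction or size, and any such bias would remain however many shoot tips you plated. Easier handling seems a poor return for that in a baseline, especially when a representative sample needs no more space.

So I would change the selection before you proceed. Rank all 120 families by flowering or maturity time, split them into four groups of thirty, and draw ten at random from each, regardless of stunting. Keep the harvest at first silique maturity, and use the mean of those forty family percentages as your baseline.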